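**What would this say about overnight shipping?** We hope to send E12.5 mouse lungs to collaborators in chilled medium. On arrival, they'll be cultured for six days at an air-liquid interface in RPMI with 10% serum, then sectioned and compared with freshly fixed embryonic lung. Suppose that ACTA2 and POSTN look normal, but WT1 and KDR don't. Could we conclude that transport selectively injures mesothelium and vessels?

**Best answer:** Your reference skips the culture period as well as the journey. Growth outside the body can disturb some identifying proteins and spare others, which imitates selective injury without requiring any cells to die. You could end up abandoning a harmless shipping method.

The split you describe is what unshipped controls show in this system. For reasons still unknown, WT1, ALDH1A2 and KDR lose their in vivo patterns, whereas ACTA2, TAGLN, POSTN and EMCN retain theirs.

Add unshipped littermate lungs, cultured for the same six days, and use the fresh tissue only to verify the staining. Compare vessels with EMCN once it has proved reproducible in those controls. Unless they also give a dependable mesothelial outline, mark that layer as not assessable and don't count its absence as shipping damage.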